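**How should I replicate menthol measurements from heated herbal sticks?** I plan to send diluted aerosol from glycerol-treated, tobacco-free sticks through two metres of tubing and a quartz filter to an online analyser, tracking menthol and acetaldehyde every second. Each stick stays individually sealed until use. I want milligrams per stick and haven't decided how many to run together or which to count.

**Best answer.** Menthol evaporating from an open pack is the usual concern, but individual sealing covers that.

Consider instead everything your vapour brushes against on its way. When there is little compound and a lot of surface, even slight stickiness diverts a noticeable fraction. Cell biologists meet this when a protein meant to enter the nuclei of opened cells clings to the surrounding remnants, so that transport looks poorer than it is.

Your equivalent of those remnants is the tubing and filter, plus whatever coats them. Menthol held there would make the sticks seem to deliver too little. In heated-tobacco work, nicotine peaks can dwindle and slip later as sticks accumulate, probably because a growing film of condensate absorbs it. Cigarettes may give no warning. The reliable sticks are the earliest on a clean path, exactly those that people discard as conditioning.

I can only suspect the same for menthol, so check:

- Shorten and clean the tubing, and fit a new filter.
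- Run at least ten sticks, plotting integrated menthol and its peak delay relative to acetaldehyde.
- Take air-only puffs to look for carryover, then clean and measure again. If deposits are responsible, the original signal should return.

With stable timing and recovery, you can use long runs. Otherwise, average from the first stick up to the last before the drift, and repeat on a freshly cleaned path.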